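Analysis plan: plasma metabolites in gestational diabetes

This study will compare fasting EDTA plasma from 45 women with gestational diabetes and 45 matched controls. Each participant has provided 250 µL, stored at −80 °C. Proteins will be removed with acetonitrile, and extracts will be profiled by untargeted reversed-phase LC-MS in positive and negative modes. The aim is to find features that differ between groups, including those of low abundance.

Plasma will be adjusted to 1% (v/v) formic acid before any solvent is added. Direct precipitation clears protein well but can yield weaker, less consistent peaks. The suspected cause is loss of hydrophobic metabolites bound to carrier proteins, which standards added in the solvent may not track.

Dose and sequence are the critical settings. Lower concentrations underperform, and going up to 5% adds nothing. Neither acid in the finished extract nor an acidic mobile phase is a replacement. Acidified acetonitrile works, but somewhat less reproducibly.

1. Thaw plasma on ice and prepare a pool.
2. Calculate acid volume as sample volume / (stock percentage − 1). For 45 µL of plasma, add 5 µL of 10% aqueous formic acid.
3. Vortex for 30 seconds and return to ice, keeping contact time short and equal across tubes.
4. Add 200 µL of cold acetonitrile and vortex for 30 seconds.
5. Chill for 30 minutes, centrifuge at 16,000 × g for 15 minutes at 4 °C, and collect the supernatant.
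6. Process blanks and pooled controls identically, and inject samples in random order.

The solvent ratio, times and spin settings are conventional starting values.

Because support comes from one laboratory and mostly unidentified features, a pilot will precede participant samples. At least five pool aliquots will be extracted with acid and five without, then run in both modes. Each feature's coefficient of variation will be calculated as 100 × standard deviation / mean. Pretreatment will be adopted if intensity increases, more features fall under 30% and 5% variation, and priority analytes are retained. Total feature count may dip and will not decide the matter. We expect higher signal in both modes and tighter replicates mostly in positive mode.

One preparation will then serve the entire study. Highly polar or acid-labile targets will need separate validation, since glycine, glutamine, phenylalanine and tryptophan can lose signal.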